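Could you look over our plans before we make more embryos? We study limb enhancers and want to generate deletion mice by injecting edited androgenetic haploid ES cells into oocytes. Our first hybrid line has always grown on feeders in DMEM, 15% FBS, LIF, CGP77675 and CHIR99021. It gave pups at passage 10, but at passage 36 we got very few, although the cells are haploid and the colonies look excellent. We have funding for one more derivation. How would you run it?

I would keep your inhibitors and take serum out early. Lines left in your medium gradually lose H19 and IG-DMR methylation, which could explain the falling births. Bisulfite sequence both regions in your early and late stocks to check. Replace depleted cells, as a medium change is unlikely to repair them.

1. Include 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF, penicillin/streptomycin and feeders from the first day onward.
2. Start zona-free blastocysts in your 15% FBS medium with nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. Serum is needed here to obtain outgrowths that survive passaging.
3. At the first or second passage's end, change permanently to N2B27: equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.
4. Sort haploids regularly, and assay both regions early, late and in every deletion clone. Inject only clones highly methylated at both.
5. Deliver by caesarean so that undersized pups are counted.

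Experience with this schedule is limited to a few mouse lines, so let your own methylation results guide you.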